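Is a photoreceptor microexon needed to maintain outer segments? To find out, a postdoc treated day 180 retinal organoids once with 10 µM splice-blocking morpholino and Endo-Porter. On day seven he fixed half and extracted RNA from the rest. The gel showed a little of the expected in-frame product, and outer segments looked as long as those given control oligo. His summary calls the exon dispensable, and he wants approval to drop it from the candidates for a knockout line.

Keep the exon on the list. He measured the tissue while most transcripts still contained it. In mature organoids, skipping can climb for weeks, and outer segment shortening may take a month to become detectable. Day seven is therefore too early to support a negative conclusion.

First, he should rank acceptor-site and donor-site oligos across a brief concentration series while measuring lactate dehydrogenase release. High concentrations can reveal the better oligo, but the working level must be one the tissue tolerates, probably about 10 µM. From around 25 µM, toxicity could itself damage the structures he wants to measure.

Next comes the change that matters most. He should treat for four weeks or longer, giving one group a single dose and another a dose every week. As a rough guide, the first may reach one third skipping by the end, and the second more than half. Each needs a control oligo on the same schedule, and a record of feeds, which remove oligo from the well.

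Every week, he should compute 100 × skipped / (skipped + full-length) for treated and age-matched control organoids, since natural inclusion changes as they mature. Quantitative PCR should show a similar percentage fall in the exon-containing transcript if inclusion began nearly complete and total transcript holds steady. If the final value is highest, the peak remains unknown. If it is inadequate, further time or doses come before a stronger solution.

Finally, he should measure outer segments at week four or later, along with total mRNA and protein. Protein can drop even when the frame and mRNA level are preserved, so any shortening must be compared with a knockdown of all isoforms before it is assigned to the exon.

This timing has not been established across exons or lines. His own skipping curve should decide when the imaging is interpretable.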